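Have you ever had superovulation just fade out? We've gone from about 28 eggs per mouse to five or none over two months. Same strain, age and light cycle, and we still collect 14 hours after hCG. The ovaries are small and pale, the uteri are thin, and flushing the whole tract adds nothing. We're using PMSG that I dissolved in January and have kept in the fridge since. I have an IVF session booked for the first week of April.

Your PMSG has almost certainly lost potency. It fades in solution in the fridge, and small ovaries with thin uteri mean the follicles aren't being stimulated. Failed hCG would leave large, unruptured follicles.

1. Dissolve a new vial in sterile saline at 50 IU/mL and freeze single-use aliquots, ideally at −80°C, or at −20°C for about a month. Replace the hCG too if it's equally old.
2. Test three or four females now with 5 IU intraperitoneally, then 5 IU hCG 48 hours later, collecting at your usual 14 hours. You'll know in three days.
3. If yields stay low, try another lot and check injection technique and the actual light timing.

Reserve aliquots from the successful batch for April, and use females that haven't already been injected.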